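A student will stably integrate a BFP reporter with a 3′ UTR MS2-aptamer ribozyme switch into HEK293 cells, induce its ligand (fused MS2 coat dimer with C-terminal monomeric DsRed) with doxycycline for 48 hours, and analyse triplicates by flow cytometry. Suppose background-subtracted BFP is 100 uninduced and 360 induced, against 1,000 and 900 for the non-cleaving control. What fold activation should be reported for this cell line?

I'll start with what the two constructs measure. The active ribozyme cuts the 3′ UTR and lowers BFP, and ligand binding evidently suppresses that cleavage. The switch rises from 100 to 360, a raw increase of 3.6-fold. The non-cleaving control falls from 1,000 to 900, so induction costs about 10% of the signal for reasons unrelated to cleavage, such as expression burden. With the same reporter and induction system, I would expect the switch to bear that cost too, so dividing it out is reasonable.

I wonder whether DsRed, which is about as large as the fused coat dimer, hinders RNA binding. The fused dimer already supplies both halves of the binding surface, MS2 coat protein generally tolerates fluorescent fusions, and monomeric DsRed avoids forced tetramer formation. The clear response also argues against a severe defect. An untagged ligand might give a somewhat different value, but the question concerns this cell line, whose ligand is the fusion. Any effect of the tag is part of the performance being measured.

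Could DsRed leak into the BFP channel and mimic activation? It would have to contribute a sizeable share of the 260-unit rise. Its emission lies far to the red of a normal BFP filter, and the induced control shows no increase, so I can dismiss that.

That leaves the arithmetic. Uninduced, the switch gives 100/1,000, or 10% of the control. Induced, it gives 360/900, or 40%. I would report 4.0-fold activation, normalised to the non-cleaving control in each condition, after 48 hours of doxycycline induction of the MS2 dimer–DsRed ligand. The 10% and 40% levels should accompany it, with 3.6-fold labelled as the unnormalised change.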